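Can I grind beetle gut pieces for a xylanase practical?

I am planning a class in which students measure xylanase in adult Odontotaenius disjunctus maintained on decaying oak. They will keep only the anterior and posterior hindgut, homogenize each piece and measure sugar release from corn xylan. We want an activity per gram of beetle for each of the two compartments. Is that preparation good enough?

Yes, it is. Grinding causes trouble in this species when the midgut is part of the comparison. Around four-fifths of midgut activity remains with the wall once the contents are taken out, so whole pieces put the midgut on top, while contents put the combined hindgut there. For that comparison, you would open the segments and assay walls and contents apart.

Your students are keeping only hindgut. In both of its compartments, intact segments and collected contents give similar xylanase activity, so the extra dissection would take up class time and leave the answer much the same.

Do keep the wood in the preparation, as it holds about half of the luminal activity in the anterior compartment. After spinning the homogenate, extract the pellet as well and add its activity to the supernatant's. Run the anterior samples at pH 7.2 and the posterior samples at pH 6.8, and divide by the mass of the beetles used. Go ahead and have the class homogenize the pieces whole.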